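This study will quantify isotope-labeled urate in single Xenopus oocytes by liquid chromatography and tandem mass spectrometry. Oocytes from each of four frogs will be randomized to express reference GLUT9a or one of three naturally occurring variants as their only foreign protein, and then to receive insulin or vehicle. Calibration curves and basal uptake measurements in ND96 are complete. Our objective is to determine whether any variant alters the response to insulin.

Primary condition. The main comparison will use K⁺-free isotonic medium. Whatever the detector, insulin must act through the oocyte's endogenous receptor, and retaining ND96 with its 2 mM K⁺ could flatten a severalfold effect or reorder the variants.

Exposure. Following expression in ND96, oocytes will be rinsed into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. They will remain in it for 30 minutes with vehicle or insulin (50 nM to 1 μM) and for 60 minutes of uptake at 25°C, before washing and extraction. We will shorten uptake if stimulated accumulation is not linear. A matching arm will stay in ND96, and both arms will have their own vehicle and water-injected groups.

Outcomes. Within each frog and buffer, subtracting water-injected values will give basal uptake B and stimulated uptake S. We will analyze S/B and S − B together, with frog as a blocking factor. Omitting K⁺ may shift baselines unequally even where they matched in ND96, so our existing basal measurements cannot serve as denominators. A variant with a lower ratio but an unchanged increment will not be called impaired on that basis.

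Validation. A null result will count only if insulin increases phospho-Akt and phospho-ERK in that batch. OAT10 and OAT4, each loaded with counter-anion, will be the expected responder and nonresponder. PI3K inhibition with 50 μM LY294002 should almost eliminate stimulation, judged against an inhibitor-only group because resting uptake also drops.

Interpretation. GLUT9 does not need external K⁺, so the design is applicable, but the medium is artificial. Rankings will be labeled by buffer and will not be extended to human carriers, efflux or other substrates. The mechanism is not settled, and we will compare phospho-Akt and membrane voltage across buffers to help separate stronger signaling from effects on transport itself.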